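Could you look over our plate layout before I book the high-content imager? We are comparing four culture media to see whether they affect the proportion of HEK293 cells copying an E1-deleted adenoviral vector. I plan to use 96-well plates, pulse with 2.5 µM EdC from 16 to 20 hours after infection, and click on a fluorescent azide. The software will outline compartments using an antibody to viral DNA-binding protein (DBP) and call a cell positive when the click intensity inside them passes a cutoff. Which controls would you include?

A quick run of that layout would report little viral DNA synthesis in any medium, even where the vector was replicating well. EdC gives no useful adenoviral labeling in HEK293 cells, and an automated imager cannot recover missing incorporation. I would rebuild the assay as follows.

1. Replace EdC with 5-vinyl-2′-deoxyuridine (VdU), keeping your pulse window. Try a dilution series up to 50 µM on a pilot plate.
2. Treat the wells with 3% paraformaldehyde (15 minutes), 25 mM ammonium chloride (10 minutes), and 0.5% Triton X-100 (5 minutes). Put DBP in the far-red channel.
3. Replace the azide and copper with freshly diluted acridine orange–6-methyl-tetrazine, at 50 µM in PBS for 4 hours at 37°C. Its intercalation into DNA drives the reaction, so a standard tetrazine dye is unlikely to work.
4. For each medium, derive the cutoff from infected wells that get the probe but no VdU.

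Start the full comparison only when pilot signal clears that cutoff inside the DBP outlines. If they stay dark while a positive control stains, investigate incorporation before blaming the medium.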